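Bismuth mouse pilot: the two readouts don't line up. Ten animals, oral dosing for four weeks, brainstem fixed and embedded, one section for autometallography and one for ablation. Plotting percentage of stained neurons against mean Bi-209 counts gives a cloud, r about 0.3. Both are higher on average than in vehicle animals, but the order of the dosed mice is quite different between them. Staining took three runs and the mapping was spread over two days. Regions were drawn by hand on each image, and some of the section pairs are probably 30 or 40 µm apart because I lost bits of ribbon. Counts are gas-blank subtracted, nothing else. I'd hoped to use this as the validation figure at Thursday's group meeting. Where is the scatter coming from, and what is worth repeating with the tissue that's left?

Much of the scatter probably comes from comparing different quantities. Percentage of stained neurons ignores how much each cell holds, while mean counts include neuropil and bismuth that doesn't stain. Three staining runs, uncorrected instrument drift and mismatched regions add to that, and sections 30 to 40 µm apart contain mostly different neurons. With ten similarly dosed mice, r of 0.3 is also very uncertain, with a 95% interval of roughly -0.4 to 0.8.

Before Thursday, colour the points by staining run, mapping day and section gap, and look for clustering. Then register each pair, apply one anatomical outline, and compare thresholded grain area with mean bismuth, blind to animal. Show it as a pilot in which both methods detect exposure but quantitative agreement is untested.

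With the remaining tissue, cut consecutive pairs at one thickness and a matched level, plus spares. Stain everything together, including vehicle sections. Map unstained partners in one session, in random order, with a bismuth-spiked gelatin standard about hourly to correct drift. Repeat three animals in duplicate first, because if either method disagrees with itself, the correlation cannot be good.

If the ranking still differs, compare which nuclei are positive within each animal, and use several dose levels for the eventual validation.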